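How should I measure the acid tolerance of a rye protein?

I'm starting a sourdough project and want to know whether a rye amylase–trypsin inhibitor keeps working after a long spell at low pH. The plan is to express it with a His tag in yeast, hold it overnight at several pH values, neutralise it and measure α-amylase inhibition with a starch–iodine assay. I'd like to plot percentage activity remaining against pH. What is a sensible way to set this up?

Percentage activity remaining has meaning only when the untreated protein inhibits, and a recombinant member of this family may not, however pure it is. Wheat 0.19, CM1 and CM3 expressed in Pichia SuperMan5 show no inhibition of commercial α-amylase or trypsin, probably because they fold incorrectly. Wheat CM3 from human 293T cells lacks both activities too, for reasons unknown. Your rye protein may be fine, but check, or every pH could give the same reading and look like acid tolerance.

Before any acid treatment, make one dilution series of your freshly purified protein and another of a native inhibitor preparation. Wheat is a suitable reference, and you can add rye as well. Run them together against your amylase, along with matched buffer and a mock purification from yeast lacking the insert.

There are three outcomes to plan for.

- Your protein inhibits increasingly with concentration, while buffer and mock have no effect. Stay with amylase.
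- Neither your protein nor the native preparation inhibits. Sort out the assay, the source of the amylase or the native extract before judging your protein.
- The native preparation works and yours doesn't. Exchange yours into NaCl-free 10 mM sodium phosphate and collect circular dichroism data over 190–260 nm with a 1 mm path. These proteins should be helical, so very little helix points to a folding problem to address in production. With a helical spectrum, another target is worth trying, as a native extract is a mixture whose activity could come from other isoforms or subunits acting together.

You may hear α-glucosidase suggested. It is the first alternative for 293T-derived wheat CM3, which inhibits it, but don't presume the same of a yeast-made rye protein. It also can't tell you whether amylase inhibition survives in sourdough.

Finally, damage one aliquot thoroughly, for instance by boiling with a reducing agent that you then remove, and confirm that inhibition drops. With that drop and a fresh dose response in hand, run the pH series.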